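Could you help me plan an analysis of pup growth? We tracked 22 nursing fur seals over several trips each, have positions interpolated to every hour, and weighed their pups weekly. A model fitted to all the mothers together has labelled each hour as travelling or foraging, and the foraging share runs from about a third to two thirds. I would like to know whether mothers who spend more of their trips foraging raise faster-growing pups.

Check your predictor first. With only one search state, loose searching can be scored as travel. The loss may be negligible in one mother and large in another, so your regression could mistake search style for effort.

Fit a pooled hidden Markov model with focused search, broad search and transit, and map both classifications. Keep three states if winding stretches become broad search and transit is left fast and straight. Then sum each mother's two search shares and see whether the relationship with growth holds under both models. Without feeding records, call this putative foraging.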